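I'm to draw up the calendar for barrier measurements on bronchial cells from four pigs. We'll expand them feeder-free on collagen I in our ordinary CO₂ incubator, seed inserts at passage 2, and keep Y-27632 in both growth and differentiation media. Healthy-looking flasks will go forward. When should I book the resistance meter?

I'd be booking on the strength of appearance, and cells can look fine while lacking something that only a later task exposes. For that to wreck my calendar, there must be a hidden loss. In pig airway cells, one comes with long expansion in ambient oxygen: by about passage 30, normal-looking cells detach during differentiation, which is why long expansions belong at 2% O₂.

But ours go onto inserts at passage 2, with the inhibitor present. Under those conditions expansion oxygen matters little, so the ordinary incubator and timetable stand.

I'll seed at 200,000 cells/cm², allow two to four days for confluence, and switch to feeding from below. I'll book the meter for the three weeks that follow.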